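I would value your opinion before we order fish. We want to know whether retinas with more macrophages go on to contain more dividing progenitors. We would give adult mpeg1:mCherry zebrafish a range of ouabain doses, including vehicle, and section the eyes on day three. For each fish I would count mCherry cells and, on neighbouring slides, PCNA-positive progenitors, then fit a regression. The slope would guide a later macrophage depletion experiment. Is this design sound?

The weak point is your horizontal axis. Three days after ouabain, mCherry can be undetectable in macrophage-like cells, whereas vehicle-type control retinas have all their L-plastin⁺ leukocytes labelled. Lesioned fish could then sit too far left on the plot, distorting the slope. The shortfall has been seen but not sized, and its cause is open, so you cannot apply a correction factor.

Build the predictor this way instead.

1. Stain with rabbit anti-zebrafish L-plastin at 1:10,000 overnight, then secondary at 1:200 for an hour, and add DAPI.
2. Tally inner-retinal nuclei surrounded by L-plastin, irrespective of mCherry. Three or four non-adjacent sections per fish is a reasonable scheme, though not a proven optimum.
3. Express counts per 100 µm along the base of the outer nuclear layer as well as per 1000 µm², because the lesion alters thickness.

L-plastin includes other leukocytes, so attributing the relationship to macrophages needs support from morphology or mfap4. Regress progenitor number on leukocyte number, allowing for dose, and get that identity evidence before committing to depletion.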